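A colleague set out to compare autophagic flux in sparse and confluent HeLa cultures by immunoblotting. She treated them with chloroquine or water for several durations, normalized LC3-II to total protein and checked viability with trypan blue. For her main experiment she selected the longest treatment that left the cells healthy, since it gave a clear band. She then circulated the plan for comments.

**Review**

The plan does not yet establish that the extra LC3-II comes from autophagy. Chloroquine can also drive LC3 lipidation on endosomes and lysosomes in living cells, and that product runs in the same band.

She should repeat the pilot beside a matched line unable to form autophagosomes. A FIP200 knockout is suitable once its defect is verified, because it can still attach LC3 to other membranes. An ATG5 or ATG7 knockout makes no LC3-II and would hide the problem.

For each line, density and duration, she should subtract the normalized vehicle signal from the chloroquine signal, using independent replicates and unsaturated blots. Treatment must last long enough to impair lysosomes and give a repeatable parental increase. It must end before the knockout begins responding, even if that means a fainter band and a partial block.

One duration should satisfy both densities, with a confidence interval for the knockout's change that excludes anything large enough to affect the comparison. Chloroquine may offer no such duration. In that case she should adjust the dose or calibrate bafilomycin in the same manner.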